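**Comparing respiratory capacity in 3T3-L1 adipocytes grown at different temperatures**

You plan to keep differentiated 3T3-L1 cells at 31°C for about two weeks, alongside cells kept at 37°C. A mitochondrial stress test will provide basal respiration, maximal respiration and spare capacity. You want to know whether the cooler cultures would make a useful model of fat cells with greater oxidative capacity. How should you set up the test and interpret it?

**Possible problem:** A routine 37°C run may show a raised baseline under an unchanged maximum, which looks like lost reserve. That pattern alone proves neither lost reserve nor unchanged capacity. In adipocytes derived from mouse mesenchymal stem cells, adaptation to 31°C raises the maximum above that of controls in a 31°C assay, while a 37°C assay hides the difference. This has not been established for 3T3-L1 cells, so test for it, particularly if basal divided by maximal respiration approaches one.

**Procedure:**

1. Prepare sister plates, each containing both culture groups. Assay one set at 31°C and the other at 37°C. This step matters most.
2. Titrate FCCP for each group at each temperature, because a single dose could cap the response.
3. Record basal and FCCP-stimulated rates, then add rotenone and antimycin. Subtract each well's remaining rate from its other readings. In the stem-cell-derived adipocytes, this background is higher in adapted cells at 31°C and would inflate their advantage.
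4. Compare the groups within each assay temperature. Remember that the 31°C run abruptly cools the controls, which lowers their respiration and could widen the gap.
5. Seek independent evidence from the ratio of mitochondrial to nuclear DNA, ADP-stimulated respiration of isolated mitochondria, and immunoblots for NDUFB8, SDHB and UQCRC2. If these rise together and agree with the 31°C assay, they support a gain in capacity, though they do not test masking directly.

**Resolution:** If titration brings out the gap at 37°C, adopt the new FCCP dose. If the comparison comes out the same at both temperatures, use one from now on. If the adapted cells lead only at 31°C, retain both assays and give the assay temperature with every maximum you report.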